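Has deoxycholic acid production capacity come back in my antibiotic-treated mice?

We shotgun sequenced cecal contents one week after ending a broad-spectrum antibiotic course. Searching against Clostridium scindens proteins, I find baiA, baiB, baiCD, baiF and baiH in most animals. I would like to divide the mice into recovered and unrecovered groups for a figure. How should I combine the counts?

Group the mice by baiE instead. Your five genes can all appear without secondary bile acid production, probably through homologs in other bacteria, so their agreement proves little. Treat baiG or baiI as support, remembering that producers can lack them. Before trusting a negative, check depth and expand your references to include uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Merely relaxing identity risks counting baiE-like genes outside complete operons. This advice rests on limited human evidence, so measure cecal deoxycholic acid in a few mice from each group.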